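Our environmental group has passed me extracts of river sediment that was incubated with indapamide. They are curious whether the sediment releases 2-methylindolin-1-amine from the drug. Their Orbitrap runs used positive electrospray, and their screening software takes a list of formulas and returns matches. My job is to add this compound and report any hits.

A quick "not found" could be wrong, because software looking for the protonated molecule checks only 149.1073. This oxidation-prone amine may be visible chiefly after shedding two hydrogens. I will enter 147.0917 by hand as the lead ion and regard 149.1073 as a bonus. A quick hit could mislead too, since protonated 2-methylindol-1-amine has that same lighter formula. I will accept only peaks eluting with an authentic standard. The behaviour is not established across instruments, so a fresh spike into sediment extract will settle which ion works here.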